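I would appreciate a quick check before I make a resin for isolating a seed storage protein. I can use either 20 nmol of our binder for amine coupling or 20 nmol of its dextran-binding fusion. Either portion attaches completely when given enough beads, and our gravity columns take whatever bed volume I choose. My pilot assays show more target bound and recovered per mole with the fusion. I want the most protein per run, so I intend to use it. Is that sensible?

A hasty verdict for amine coupling, on the grounds that it packs ligand more densely, would cost you protein. Low fusion density matters when a limited bed restricts how many ligands fit. Your bed can be any size, so either column will contain all 20 nmol. Total capacity is then 20 nmol multiplied by targets bound per ligand, and your pilot already shows which is better. Go ahead with the fusion, use enough beads to retain it all, and load about 80% of the resulting capacity.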